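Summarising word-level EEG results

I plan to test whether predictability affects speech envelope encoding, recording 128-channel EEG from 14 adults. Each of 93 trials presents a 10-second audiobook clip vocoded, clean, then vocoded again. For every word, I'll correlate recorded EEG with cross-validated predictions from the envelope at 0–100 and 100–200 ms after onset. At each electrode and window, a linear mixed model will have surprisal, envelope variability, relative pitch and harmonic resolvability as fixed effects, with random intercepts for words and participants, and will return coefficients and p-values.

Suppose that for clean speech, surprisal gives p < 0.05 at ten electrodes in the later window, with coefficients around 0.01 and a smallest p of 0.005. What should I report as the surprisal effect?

Your ten electrodes need comparing with what chance would produce. Testing 128 electrodes at 0.05 gives about 6.4 positives per window with no effect at all, or about 13 across both windows. Neighbouring electrodes share signal, so false positives arrive in patches and their count varies widely. Ten is unremarkable, even if they sit together. Your smallest p of 0.005 is also well above the single-window Bonferroni threshold of about 0.0004, and none of these values would survive Benjamini–Hochberg correction. Even if the montage amounted to only twenty independent tests, a minimum that small would occur about one time in ten.

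The individual p-values may also be optimistic. Having many words does not itself create false positives, but your model has only random intercepts, so it treats the surprisal slope as identical in all 14 listeners. Differences between listeners, along with any residual dependence between adjacent words, can make the standard errors too small. I can't size that from these numbers, but the evidence already falls short without it. The coefficient of 0.01 offers no rescue, since its meaning depends on scaling and estimates selected for significance tend to be inflated.

I would report that this analysis gives no reliable evidence of a surprisal effect on envelope encoding in clean speech. You could write: "At 100–200 ms, ten of 128 electrodes reached uncorrected p < 0.05 (coefficients about 0.01, minimum p = 0.005), and none survived correction for multiple comparisons." Show the full coefficient map with confidence intervals, since a small effect remains possible. For a more sensitive test, add participant slopes and build a null distribution by shifting surprisal values relative to the words, identically for all participants and electrodes, while accounting for the acoustic covariates. Claim an effect only if the observed cluster statistic beats the null maximum across electrodes and both windows.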